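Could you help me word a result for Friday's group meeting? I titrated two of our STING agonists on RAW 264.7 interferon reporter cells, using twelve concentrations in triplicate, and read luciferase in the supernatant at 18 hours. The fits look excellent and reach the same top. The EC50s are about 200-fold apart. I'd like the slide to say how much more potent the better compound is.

Your readings come from luciferase that piled up over 18 hours, so they reflect speed as well as potency. A slow starter can keep gaining ground long after a quick one settles, making your gap very different at another hour despite excellent fits.

Run matched, complete curves at 8, 18 and 24 hours, leaving room for hundredfold shifts, and calculate each time's EC50 ratio in independent repeats. Compare early STING phosphorylation time courses at each compound's 18-hour EC80. For Friday, write, "The gap is about 200-fold at 18 hours and could differ greatly at other times."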